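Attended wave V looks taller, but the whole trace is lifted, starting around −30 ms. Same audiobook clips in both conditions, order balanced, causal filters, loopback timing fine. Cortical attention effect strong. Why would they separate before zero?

Most likely, your cortical attention effect is leaking into the early lags through the pauses in the speech. Even pauses shortened to 500 ms evoke large offset and onset responses that depend on attention. A TRF's zero isn't a true stimulus onset, and deconvolution smears these responses into a slow shift across it, even with causal filters. Wave V rides on that pedestal, so it looks taller without necessarily having grown.

The quickest check is to plot attended minus ignored from about −200 to 400 ms. A broad hump running smoothly through wave V points to leakage, whereas a brainstem gain change should add a narrow, wave V-shaped bump. Pauses may not explain it all, so also average the 1 to 20 Hz EEG around pause starts by condition, looking near 100 ms and after speech resumes.

Then find silences of about half a second or more in each talker's separate audio (over 490 ms if capped at 500). After filtering, zero the EEG wherever either talker has one, preserving the timing, and refit both TRFs from that same EEG. Note the fraction zeroed, since heavy masking can shrink responses. If the lift goes and wave V survives, pauses explain it. Otherwise, extending the mask over the onset response may help, though that's untested.

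A causal high-pass at 30 Hz, or around 100 to 150 Hz, can reduce the pedestal, but don't assume it removes it. Subtracting a prestimulus baseline is unreliable because the pedestal may slope.

The fit itself may be adding to the spread. Strong ridge regularization smears responses in both directions, and a short lag window forces unmodeled cortical activity into the lags you kept. Use that wider window, fit both talkers jointly, and reduce the regularization, keeping it identical across conditions. You can test your pipeline by simulating EEG from your own audio with a fixed wave V and two sizes of cortical response, including responses to pauses.

Less likely, a few drifting or noisy trials are shifting one average. In that case the lift will vary in sign across listeners or split halves, and inverse-variance weighting should reduce it.

Once the baselines agree, measure wave V from its peak to the following trough. A difference confined to those latencies deserves to be taken seriously. Otherwise, report a cortical attention effect with no detectable change in wave V, and give the confidence interval to show how large a change you can exclude.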